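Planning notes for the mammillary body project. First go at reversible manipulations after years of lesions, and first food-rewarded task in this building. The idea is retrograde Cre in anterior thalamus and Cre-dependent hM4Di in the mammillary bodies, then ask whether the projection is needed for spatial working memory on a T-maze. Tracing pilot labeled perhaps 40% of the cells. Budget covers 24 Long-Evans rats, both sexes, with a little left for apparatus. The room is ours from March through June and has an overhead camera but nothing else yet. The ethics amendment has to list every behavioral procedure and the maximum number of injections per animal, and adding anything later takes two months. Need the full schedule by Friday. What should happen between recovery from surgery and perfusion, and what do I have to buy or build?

Build a rotatable cross maze, blocked to form a T, and list both standard and rotated alternation. Cues on the arms can hide a partial silencing deficit, even after wiping. Between sample and choice, rotate unpredictably by 90 or 180 degrees, always starting from room south and rewarding the unvisited room location.

Assuming early March surgery, allow two weeks' recovery, then handle, restrict food (85 to 90% weight) and habituate. April is training to 80% (about twelve sessions), then at least four drug-free rotation sessions. May is counterbalanced CNO (3 mg/kg) versus vehicle on standard, rotated, delayed and optional opposite-start trials, twice each, 48 hours apart. June covers open field, repeats and perfusion.

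That's 16 injections, plus two for habituation and two for open field. Request 26, with surgical and terminal drugs additional, and list object location as a fallback.

You need the maze, doors, food wells, sucrose pellets, scales, holding cage, wall cues, arena and objects. Run 12 hM4Di and 12 fluorophore controls, sexes balanced. With 40% labeling, a null won't be conclusive.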